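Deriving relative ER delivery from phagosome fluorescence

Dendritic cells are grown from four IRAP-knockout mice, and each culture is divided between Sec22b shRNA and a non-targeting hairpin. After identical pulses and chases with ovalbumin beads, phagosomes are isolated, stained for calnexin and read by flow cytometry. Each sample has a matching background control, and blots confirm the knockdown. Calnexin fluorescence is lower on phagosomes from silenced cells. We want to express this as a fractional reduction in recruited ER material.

Begin with what differs between the samples. In IRAP-expressing cells, Sec22b shRNA can also deplete IRAP storage endosomes, and losing IRAP changes maturation and cross-presentation in its own right. That is when IRAP and syntaxin 6 must be followed against Sec22b per cell. Here both arms lack IRAP from the outset, so its loss cannot account for a difference between them. The ordinary background-corrected ratio applies.

1. Describe one event. A phagosome's fluorescence is its background plus a signal proportional to its calnexin content. Averaging over events gives F = B + kC, where B is mean background, C is mean calnexin content and k reflects staining and detector sensitivity.

2. Make events comparable. Gate on single-bead phagosomes and exclude beads that were never internalised. Aggregates would raise F, whereas free beads would lower it.

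3. Hold k constant. Stain each pair together at the same antibody concentration, and acquire both at the same settings within the detector's linear range.

4. Remove background. Subtract each sample's matching control, leaving F − B = kC.

5. Divide within each mouse. The shared factor k cancels, giving R = (F − B) for knockdown divided by (F − B) for non-targeting cells. R is the fraction of phagosomal calnexin retained, and 1 − R is the fractional reduction.

6. Combine the animals. Phagosomes from one culture are not independent replicates, so calculate ln R for each mouse, then the mean m and standard deviation s of those four values. The overall ratio is exp(m). Its 95% confidence limits are exp(m ± 3.18s/2), assuming roughly normal log ratios. Subtract each from one to express it as a reduction.

A ratio whose interval lies below one supports reduced recruitment of this ER marker at the chosen chase time in these cells. Report it directly, with the usual rescue or independent hairpin to establish specificity for Sec22b.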